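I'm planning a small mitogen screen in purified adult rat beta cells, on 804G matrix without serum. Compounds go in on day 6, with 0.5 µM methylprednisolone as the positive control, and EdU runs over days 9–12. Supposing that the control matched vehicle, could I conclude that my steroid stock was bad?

Your cells will spend days waiting for their stimulus, and a state acquired beforehand can decide an assay. Acinetobacter from shaken starter cultures, for instance, makes less biofilm than it does from static ones, even at equal density, probably because signalling molecules haven't built up. Your first six days are that starter stage, and could get a good stock thrown away.

For unknown reasons, these beta cells can be alive yet unresponsive to glucocorticoids by day 6, so that negative would be inconclusive. Begin on day 1, certainly by day 3, and replenish every three days through day 12, since continuous treatment goes on recruiting cells. Whether your other compounds share the deadline is untested. If an early control also fails, check dose, glucose and EdU detection.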